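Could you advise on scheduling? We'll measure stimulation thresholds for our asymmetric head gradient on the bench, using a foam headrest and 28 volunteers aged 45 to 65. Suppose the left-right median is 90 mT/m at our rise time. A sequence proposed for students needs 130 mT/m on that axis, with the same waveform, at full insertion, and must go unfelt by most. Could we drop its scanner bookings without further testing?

Sample size is the obvious concern, but 28 people is a reasonable group for estimating a median.

What catches my eye is that a limit would travel between settings and populations. That misleads when the test conditions make people less sensitive than they will be in use. In these coils, the face-stimulating left-right threshold rises steeply with age and footward displacement, which probably helps explain why bench values can far exceed scanner values.

Your figure may well be inflated too. But your sequence already exceeds it by 40 mT/m, and younger, fully inserted heads would be expected to widen that gap. An overestimate could wrongly approve a sequence, but correcting it won't rescue this one. Drop the bookings on the bench result.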